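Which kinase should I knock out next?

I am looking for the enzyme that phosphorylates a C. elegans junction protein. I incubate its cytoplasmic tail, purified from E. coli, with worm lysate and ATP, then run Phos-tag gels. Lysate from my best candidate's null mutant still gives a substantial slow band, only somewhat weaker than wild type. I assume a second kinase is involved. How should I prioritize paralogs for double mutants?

**Best answer:** First establish that the mutant lysate adds any phosphate. Your tail could have been phosphorylated inside E. coli, even without its own kinase domain. This is sparsely documented, so test your stock alone, with and without phosphatase. If it carries a phosphatase-sensitive shift, dephosphorylate it, purify away the phosphatase and repeat both genotypes with that batch. Score slow/(slow + fast) at the endpoint minus the same fraction in a reaction stopped immediately. Start crosses only if the mutant produces a reproducible gain. Otherwise, that band is no evidence for a second kinase.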